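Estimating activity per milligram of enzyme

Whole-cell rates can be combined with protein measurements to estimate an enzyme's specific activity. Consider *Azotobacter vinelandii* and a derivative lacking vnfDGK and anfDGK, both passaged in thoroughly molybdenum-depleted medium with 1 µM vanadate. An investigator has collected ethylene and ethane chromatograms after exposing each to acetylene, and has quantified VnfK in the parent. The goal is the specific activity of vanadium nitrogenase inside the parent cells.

The calculation depends on which rate is assigned to the enzyme. Subtracting the mutant as background seems natural, but under these conditions it can make about as much ethylene as the parent. The difference would make a working enzyme appear inactive.

The mutant retains its vanadium cofactor biosynthesis genes and accumulates NifDK, which plausibly accepts FeV-co. The parent contains much less NifDK, so the mutant does not represent its background. Ethane cannot apportion the activity either, since both strains can give about 0.6% relative to ethylene.

Proceed as follows.

1. Subtract only cell-free blanks.
2. Immunoblot each strain for NifDK, VnfK and VnfG.
3. Assay a ΔnifDK strain, and divide its rate by its own measured Vnf protein content.
4. Report the corresponding quotient for the parent as an upper estimate unless its NifDK contribution is negligible.
5. Measure cellular Mo by ICP-MS, allowing roughly 0.2 nmol ethylene/min per pmol for residual Mo enzyme.

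The evidence for this behavior is limited, and FeV-co insertion is inferred. Testing it requires vanadium-free cultures and analysis of purified NifDK.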